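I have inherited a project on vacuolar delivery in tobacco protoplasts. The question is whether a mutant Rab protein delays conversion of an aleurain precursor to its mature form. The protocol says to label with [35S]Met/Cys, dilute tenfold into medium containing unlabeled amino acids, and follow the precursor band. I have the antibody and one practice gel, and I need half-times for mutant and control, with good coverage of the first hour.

Precursor loss only measures delivery once no more labeled precursor is being made. Can I trust dilution to achieve that? In a few trypanosome lines, incorporation runs on for as long as 30 minutes. I don't know whether protoplasts do this, but it would shrink my reference value and make delivery seem sluggish.

I'll therefore start with samples at 0, 5, 10, 20 and 30 minutes from both conditions, with and without cycloheximide, trying 10–100 µg/mL. I'll sum precursor and mature protein across cells and medium. If that sum is level without inhibitor, I can leave the protocol alone.

If it keeps building, the lowest dose that stops it goes into the warm chase medium in advance, for mutant and control alike, and time zero goes straight onto ice. Starting my clock at the peak would miss delivery that had already happened.

Then I'll fit three biological replicates to F(t) = exp(−kt) and take ln(2)/k, with confidence intervals. The inhibitor might change trafficking too, so I'll check the late slopes against untreated protoplasts.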